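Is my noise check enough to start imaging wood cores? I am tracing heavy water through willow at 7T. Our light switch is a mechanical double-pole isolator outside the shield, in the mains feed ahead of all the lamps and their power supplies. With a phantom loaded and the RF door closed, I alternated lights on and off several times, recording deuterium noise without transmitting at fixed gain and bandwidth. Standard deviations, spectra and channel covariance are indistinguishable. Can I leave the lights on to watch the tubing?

Yes, leave them on and start scanning.

An on/off comparison can mislead when the control merely tells the lamps to go dark while their drivers stay energised. Interference at the deuterium frequency can then be present in both recordings, and you need to switch off the lighting circuit breaker to get a proper reference.

Your switch, however, physically disconnects the mains upstream of every lighting power supply. Nothing in that circuit remains on standby, so your off recordings already represent isolated lighting. A trip to the breaker panel would reproduce the same electrical condition.

You also kept the receiver settings fixed and repeated the comparison, which guards against mistaking drift for an effect. The ratio of lit to unlit noise is about one, so read that at face value: the lamps cost you no measurable sensitivity.

Choose your averages from the noise you measured, and run the prescans and calibration phantom with the lights on too, so that they match the willow scans. Repeat the check if anyone replaces the fittings or rewires the switch.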